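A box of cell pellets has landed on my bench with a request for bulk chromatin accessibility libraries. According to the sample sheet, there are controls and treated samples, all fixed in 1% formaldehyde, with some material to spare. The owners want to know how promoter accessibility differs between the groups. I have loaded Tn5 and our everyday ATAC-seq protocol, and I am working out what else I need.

Our protocol's 37 °C was chosen for native nuclei, where extra heat hurts enrichment at transcription start sites. With crosslinked nuclei, heat helps instead, so I will plan on half an hour of tagmentation at 55 °C and expect around one and a half times the enrichment. I will pay with more mitochondrial reads and a sliver of enhancer coverage, which is reasonable for a promoter question if I sequence deeper. The evidence is thin beyond one cell line, so I will check enrichment on spare material at both temperatures, then use one throughout.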